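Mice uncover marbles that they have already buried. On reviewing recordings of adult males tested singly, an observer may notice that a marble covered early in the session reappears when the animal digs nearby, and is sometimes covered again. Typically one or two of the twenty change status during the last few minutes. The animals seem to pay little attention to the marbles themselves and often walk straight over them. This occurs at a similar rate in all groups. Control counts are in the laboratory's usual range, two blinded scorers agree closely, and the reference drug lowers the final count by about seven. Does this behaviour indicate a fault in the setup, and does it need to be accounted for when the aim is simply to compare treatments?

No, this is normal behaviour, and it needs no correction when the aim is to compare treatments. Marble burying is largely a by-product of digging. Mice displace bedding without much regard for the marbles, so the same movements that cover one can expose another. Walking straight over them fits that picture.

The final count is therefore a snapshot of the net effect of digging. A turnover of one or two marbles adds a little noise, but it occurs similarly across groups and is already included in the variation between animals. With controls in their usual range, close agreement between blinded scorers and a reference drug effect of about seven marbles, the assay is working well.

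Keep the present setup and the usual precautions:

- End every session at the same elapsed time, and lift the mouse out gently so that removal does not disturb the bedding.
- Photograph the cage from above before moving it, which preserves the endpoint for rescoring.
- Apply the same criterion throughout, commonly at least two thirds covered. A marble that was buried earlier but is exposed at the end counts as unburied.
- Keep bedding type, depth and levelling consistent, since these affect how readily marbles are covered and uncovered.

There is no need to track individual marbles, exclude animals or change the session length, and doing so would make comparison with earlier results harder. A methods sentence stating that marbles were counted at the end of the session is sufficient.

The recordings become useful if the question extends to why a treatment changes the count. Time spent digging measures the underlying behaviour more directly, while distance travelled helps to distinguish a selective reduction from sedation.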